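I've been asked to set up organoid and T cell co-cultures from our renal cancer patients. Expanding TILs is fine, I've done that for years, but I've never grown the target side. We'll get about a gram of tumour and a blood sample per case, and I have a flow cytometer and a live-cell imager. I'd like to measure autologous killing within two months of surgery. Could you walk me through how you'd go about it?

I'd use short-term, verified tumour cultures and freeze uncultured digest as a backup target. The main trap is that normal kidney epithelium often outgrows renal cancer, so your best-growing organoids may not be tumour.

- On day zero, get viable tissue away from the margin, plus separate normal kidney if possible. Allocate about a third to TILs, save pieces for DNA and histology, and digest the rest with 1 mg/mL collagenase plus DNase for 30 to 45 minutes. Freeze half the digest and the PBMCs.
- Plate small clusters at roughly 20,000 to 50,000 cells per 30 µL Matrigel dome. Advanced DMEM/F12 with B27, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 10 µM SB202190, 50 ng/mL EGF and 10 µM Y-27632 for the first week is a reasonable start. Adult renal cancers generally need the EGF but not R-spondin or A83-01. Those two help normal kidney and may encourage overgrowth, so add them only to your normal control cultures. Also grow adherent cells in 10% serum. For clear cell cases, CA9 enrichment improves your odds.
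- Around weeks three to four, confirm a tumour mutation or copy number change, such as 3p loss, since the medium doesn't guarantee purity. Request tumour sequencing at surgery so that it's ready. CA9 staining helps, but hypoxic normal cells express it too.
- In weeks five to seven, treat targets with interferon gamma overnight, wash, and check HLA class I. Rest TILs in low IL-2 for a day or two. Release organoids from the matrix cold, and dissociate an aliquot to count cells.
- Plate 5,000 to 10,000 dye-labelled target cell equivalents per well in triplicate, at effector ratios of 1:1, 5:1 and 10:1. Use T cell medium, since organoid supplements can impair killing. Image with a caspase-3/7 dye for 48 hours, scoring only within targets, then count survivors by flow with beads. Measure CD137 in parallel wells at 24 hours.

Include targets alone, TILs alone, a full-kill control, HLA class I blockade and matched normal cells.

If organoids stall by week four, aggregate verified adherent cells or tumour-enriched thawed digest in ultra-low-attachment round-bottom plates for two to three days. Those spheroids should keep you within your deadline.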